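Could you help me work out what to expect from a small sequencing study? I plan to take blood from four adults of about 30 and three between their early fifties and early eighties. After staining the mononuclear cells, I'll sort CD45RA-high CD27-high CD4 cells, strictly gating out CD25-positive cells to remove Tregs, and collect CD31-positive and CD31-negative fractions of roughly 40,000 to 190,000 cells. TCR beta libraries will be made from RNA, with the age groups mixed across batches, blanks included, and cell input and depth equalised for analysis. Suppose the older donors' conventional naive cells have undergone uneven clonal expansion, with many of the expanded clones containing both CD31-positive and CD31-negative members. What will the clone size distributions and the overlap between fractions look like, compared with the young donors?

I first ask whether clone counting, which works most easily on large memory expansions, suits naive cells. It relies on sampling a clone repeatedly, and most naive clones are too rare for that. With 40,000 cells, a clone at one in 10,000 contributes about four cells, while one at one in a million is usually missed. So I'll see only the upper tail, but that is where uneven expansion shows. RNA counting also assumes similar transcript levels per cell, which is reasonable for resting naive cells.

I also wonder about the strict CD25 gate, since some conventional naive cells express a little CD25 with age. To erase the difference, it would have to remove nearly all members of the expanded clones. More likely it trims some and leaves their CD25-negative relatives, changing the size of the effect without changing its direction.

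Finally, imperfect CD31 separation or identical sequences arising independently could create overlap. Both should give a low background in each age group, and matching nucleotide sequences reduces the second.

I expect the young donors' fractions to consist overwhelmingly of clonotypes represented by one cell, with little overlap. Older donors should still have many such clonotypes, but with a longer tail of larger clones, lower evenness and fewer distinct sequences at equal input, probably most clearly in the CD31-negative fraction. Their two fractions should overlap more, especially when weighted by abundance, with the larger clones often appearing in both. Measured overlap will still understate the true sharing.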